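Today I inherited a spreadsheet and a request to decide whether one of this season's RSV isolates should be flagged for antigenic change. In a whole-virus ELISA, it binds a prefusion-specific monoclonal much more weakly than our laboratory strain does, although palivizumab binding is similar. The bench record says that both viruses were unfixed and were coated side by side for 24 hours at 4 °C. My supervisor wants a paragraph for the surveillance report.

I cannot call this antigenic change yet, because identical handling may have affected the two viruses differently. Laboratory strains generally withstand refrigeration, whereas many clinical isolates fare better at 20 °C. A cold-sensitive isolate could give exactly this pattern of weak prefusion signal and normal total F.

My first job is to repeat the ELISA from fresh aliquots, coating in PBS for one to two hours at 20 °C and continuing without a pause. I will also follow each virus at 4 °C and 20 °C, sampling at the start and after 12 and 24 hours. Using background-corrected triplicates, I will compute AM22/(AM22 + palivizumab) and divide by that virus's starting value. I need my own check, since the evidence on conformation is slim and may not carry over to coated wells.

If the monoclonal binds fresh virus well and binding falls with refrigeration, I will report a handling effect. If it still binds poorly while AM22 confirms that prefusion F is present, an altered epitope is worth pursuing by sequencing.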